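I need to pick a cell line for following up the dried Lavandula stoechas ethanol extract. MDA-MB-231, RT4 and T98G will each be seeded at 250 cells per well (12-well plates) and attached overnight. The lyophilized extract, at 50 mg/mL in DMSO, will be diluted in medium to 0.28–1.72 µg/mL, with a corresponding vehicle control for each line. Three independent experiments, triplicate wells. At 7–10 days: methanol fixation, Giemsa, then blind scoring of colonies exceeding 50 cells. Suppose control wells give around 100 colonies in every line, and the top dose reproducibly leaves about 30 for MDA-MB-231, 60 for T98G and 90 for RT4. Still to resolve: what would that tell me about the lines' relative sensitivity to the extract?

Each cell attaches overnight, meets the extract, and must then complete about six doublings to be scored. At the top dose it experiences only about 0.003% DMSO, far too little to plausibly explain the losses, and the vehicle control covers that exposure. About 40% of control cells form colonies in every line, so none starts with an evident plating disadvantage.

A treated cell may die, arrest or merely divide too slowly to pass 50 cells by fixation. Differences in growth rate could therefore affect the size of the gaps, particularly if control colonies barely clear the threshold. However, all three lines produce ample scorable colonies, and slowed growth is itself a response to the extract. A scoring effect is unlikely to account for a reproducible threefold spread, although the assay cannot separate killing from growth inhibition.

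At 1.72 µg/mL, relative colony formation is about 30% for MDA-MB-231, 60% for T98G and 90% for RT4. MDA-MB-231 is therefore the most sensitive in this assay, T98G is intermediate and RT4 is barely affected. Only MDA-MB-231 reaches 50% inhibition within the tested range, making it the sensible choice for follow-up, with RT4 as a less sensitive comparator.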